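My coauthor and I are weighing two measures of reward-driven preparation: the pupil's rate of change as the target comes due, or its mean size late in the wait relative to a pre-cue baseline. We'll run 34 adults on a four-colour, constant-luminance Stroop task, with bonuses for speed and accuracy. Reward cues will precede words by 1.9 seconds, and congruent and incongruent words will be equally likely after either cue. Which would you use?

The obvious fear is that expected difficulty will masquerade as reward, but your cues carry no information about congruency. What separates your options is how soon each can register a change. A quantity that builds gradually alters course first, and only afterwards reaches a noticeably different value. When the cause comes just before observation ends, you may get to see only the change of course.

An unvarying 1.9 seconds lets people postpone their effort, and they probably do. High- and low-reward traces can then be nearly level with each other while one is climbing faster. Averaging their heights would understate the influence of reward, perhaps to the point of your denying it.

I'd use rate of change, which can show a clear reward effect when size is silent. Take the gradient of a straight line through each person's cleaned average trace for each reward, from around 0.7 seconds before the word to 0.3 seconds after. Keep size as a supporting measure, since it sometimes works in simpler tasks. The timing is a rule of thumb, so agree on the start while looking only at the final ascent of the combined trace. Once you have compared rewards, move the limits a little and verify that the same condition remains steeper.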